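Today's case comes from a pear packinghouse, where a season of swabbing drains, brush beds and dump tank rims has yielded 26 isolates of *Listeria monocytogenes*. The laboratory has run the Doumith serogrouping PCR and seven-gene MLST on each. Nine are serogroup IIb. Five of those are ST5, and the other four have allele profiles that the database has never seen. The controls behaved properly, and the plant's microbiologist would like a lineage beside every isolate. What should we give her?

The thing to notice is the four new sequence types, and that they came from a fruit packinghouse. Lineage III can be common in these buildings, and an unfamiliar genotype is a reason to consider it.

You have probably learned that IIb and IVb mean lineage I, while IIa and IIc mean lineage II. That rule assumes you have excluded lineages III and IV, which this PCR cannot do. Some lineage III strains carry ORF2819, the IIb marker, so the rule files them under lineage I. Would repeating the PCR help? No, because the gene really is there.

So we work from the sequences. ST5 is established lineage I, and those five isolates are finished, as are any others with an ST of known lineage. Compare each new profile with the known ones. If it shares six of seven alleles with a member of an established clonal complex, it joins that complex and normally takes its lineage.

If it differs from every known ST at two or more loci, it is a singleton, and you must place it on a tree. This is the step that matters most. Build a neighbor-joining tree with references from all four lineages, using core-genome MLST allele differences if you have genomes. Otherwise, concatenate and align the seven MLST sequences. Assign the lineage with which the isolate clearly clusters, and sequence the genome if support is weak or the loci disagree.

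Then look back at the serogroup. Where they conflict, follow the tree and record the PCR pattern separately, without inferring a serotype. While you wait, write "PCR serogroup IIb, novel ST, lineage unconfirmed (I or III possible)."

Remember that IIb still usually means lineage I, and novelty alone does not prove lineage III. The evidence is too thin to say how often the rule fails, so let the tree decide for each isolate.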